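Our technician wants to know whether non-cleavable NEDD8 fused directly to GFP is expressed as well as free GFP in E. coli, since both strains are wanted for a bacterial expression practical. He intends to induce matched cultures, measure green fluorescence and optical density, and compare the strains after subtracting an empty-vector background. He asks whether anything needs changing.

The plan is sound. Fluorescence understates the amount of this fusion in mouse EL4 cells, where the direct junction makes it dim, and that would be worth checking in any mammalian host. His comparison takes place entirely in E. coli, where the fusion and free GFP are equally bright for the same amount of protein. A difference in signal can therefore be read as a difference in expression, with no need for a spacer or extra calibration. He should keep both constructs and compare background-corrected fluorescence per unit of optical density, as proposed.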